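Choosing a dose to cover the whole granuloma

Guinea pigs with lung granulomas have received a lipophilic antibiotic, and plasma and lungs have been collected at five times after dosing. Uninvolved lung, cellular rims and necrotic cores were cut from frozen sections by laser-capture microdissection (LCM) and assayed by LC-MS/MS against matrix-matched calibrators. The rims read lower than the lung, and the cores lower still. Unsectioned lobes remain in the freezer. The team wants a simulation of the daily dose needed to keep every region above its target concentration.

Before simulating any dose, scale each tissue's LCM values to conventional homogenates from the same animals. LCM can under-measure a drug several times more in one tissue than in another, so a rim that accumulates drug may appear to exclude it. Calibrators and an internal standard added at extraction cannot reveal this, because they skip sectioning and dissection and never have to be released from the tissue.

1. From the frozen lobes, hand-dissect lung and cellular lesions for each time point. Trim the lesions of surrounding lung, then homogenize and assay both tissues.
2. Test stability in each matrix under your handling conditions, and keep time at room temperature short.
3. Calculate f = LCM concentration / homogenate concentration for each animal. Take the geometric mean and confidence interval separately for each tissue. A pooled factor would leave the distortion between tissues intact.
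4. Fit both sample types together with dC/dt = k × (R × Cplasma − C), where C is tissue concentration, k is the equilibration rate constant and R is the tissue-to-plasma coefficient. Predict homogenates as C and LCM samples as f × C.
5. Borrow the cellular lesion's factor for the cores, and label this an assumption.
6. Plot both sample types by tissue and time, before and after dividing LCM values by f. A remaining systematic gap suggests that a constant factor is inadequate.
7. Simulate doses from C, carrying forward the uncertainty in every factor. Repeat with other plausible core factors to see whether the chosen dose changes.

Report which values were scaled, and note that whole lesions only approximate rims. Evidence on the size of these losses is narrow, so measure your own factors, and omit correction if the methods agree. Without homogenates or equivalent recovery evidence, the data show that drug reaches each region but cannot establish which one limits the dose.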